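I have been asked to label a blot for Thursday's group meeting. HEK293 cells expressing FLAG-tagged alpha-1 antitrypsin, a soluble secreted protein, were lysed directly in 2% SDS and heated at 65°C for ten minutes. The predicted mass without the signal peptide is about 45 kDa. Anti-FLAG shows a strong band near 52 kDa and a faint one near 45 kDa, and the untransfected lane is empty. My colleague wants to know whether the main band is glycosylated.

My first reading is that the upper band carries glycans and the lower one does not. Is there any reason to distrust that?

There would be if the protein had many transmembrane helices. Hot SDS can drive most of such a protein into a sharp aggregate band slightly above its predicted mass, while the glycosylated monomer runs below prediction because the helices bind SDS atypically. I would then need a cold, mild-detergent extract, left unheated, for comparison. But antitrypsin is soluble and has no transmembrane helices. The lysate is suitable as it is, and an ordinary glycosidase test will answer the question.

1. I will take three equal portions of lysate, adjust them to about 0.5% SDS and 40 mM DTT, and heat them at 95°C for ten minutes to expose the glycans.
2. Once they cool, the first gets its reaction buffer, NP-40 to 1% and then PNGase F. The NP-40 keeps SDS from inhibiting the enzyme.
3. The second gets Endo H in its own buffer. The third gets buffer without enzyme, to reveal any change caused by incubation alone.
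4. I will incubate all three at 37°C for an hour, add reducing sample buffer and heat as usual.
5. I will run them on a 10% gel beside untreated and untransfected lysates, transfer, and probe for FLAG.

If PNGase F moves the strong band down to about 45 kDa while the mock stays put, I will label it N-glycosylated. Sensitivity to Endo H as well would suggest that it has yet to undergo Golgi processing. If the faint band stays in place and lines up with the digested product, it is probably the unglycosylated chain. Until the digest is done, the slide will say "putative glycosylated form" beside the 52 kDa band.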